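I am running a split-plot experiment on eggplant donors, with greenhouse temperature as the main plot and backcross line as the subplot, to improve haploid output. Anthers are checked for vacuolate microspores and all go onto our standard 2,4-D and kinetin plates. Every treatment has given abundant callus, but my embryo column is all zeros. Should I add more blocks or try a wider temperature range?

Such zeros can arise when the induction medium sends a genotype's anthers into callus, masking any greenhouse effect. More blocks would probably repeat them. First split each line's anthers between your medium and half-strength MS with vitamins, 1.5% sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, using three replicates of 15 on each. Keep incubation identical and score embryos separately from callus. Direct embryos can emerge within a month. The evidence is from one family, so confirm the response in yours, then test temperature on whichever medium works.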